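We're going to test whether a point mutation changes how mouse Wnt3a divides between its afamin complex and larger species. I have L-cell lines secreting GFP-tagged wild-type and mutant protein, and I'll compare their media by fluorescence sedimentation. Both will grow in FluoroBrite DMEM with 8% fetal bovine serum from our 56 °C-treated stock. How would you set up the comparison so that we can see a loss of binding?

Grow both lines in a single lot of unheated serum, or give both the same titrated dose of purified human afamin. Serum preheated at 56 °C already shrinks the wild-type afamin complex, leaving less room to detect a mutant's defect even when conditions are matched. With unheated serum, wild type should show roughly a third of its signal near 7.0 S and half in assemblies from 9.6 S upward. Those assemblies signal, so a shift toward them does not establish inactivity. Condition the media side by side and compare each 7.0 S area as a fraction of its total.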